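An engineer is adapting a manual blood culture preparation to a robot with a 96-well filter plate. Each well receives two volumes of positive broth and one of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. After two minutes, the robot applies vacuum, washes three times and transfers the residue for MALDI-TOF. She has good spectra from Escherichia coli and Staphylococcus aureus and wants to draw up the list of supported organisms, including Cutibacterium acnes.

A spectrum from a filter represents only the material that the filter retained. We can therefore write the cells spotted as N × S × F × T, where N is the input, S is the fraction left intact by the buffer, F is the fraction of intact cells retained, and T is the fraction transferred.

Automation may improve F and T, but unchanged chemistry leaves S alone. Nor can S be borrowed from another Gram-positive species. Thick-walled *C. acnes* can go wholly unidentified, and *Neisseria meningitidis* often does, reportedly because they lyse.

To isolate S, divide a blood-free suspension equally, expose one half to buffer and the other to saline for two minutes, and filter both. Count retained cells microscopically, since dead but intact cells still give spectra. Then N and F cancel:

S ≈ cells retained after buffer ÷ cells retained after saline.

Measure this for each proposed species, because the mechanism is thinly documented and findings vary among laboratories. If S is low and only the saline half identifies, use subculture or validate gentler chemistry. Confirm each listing in seeded bottles containing blood.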